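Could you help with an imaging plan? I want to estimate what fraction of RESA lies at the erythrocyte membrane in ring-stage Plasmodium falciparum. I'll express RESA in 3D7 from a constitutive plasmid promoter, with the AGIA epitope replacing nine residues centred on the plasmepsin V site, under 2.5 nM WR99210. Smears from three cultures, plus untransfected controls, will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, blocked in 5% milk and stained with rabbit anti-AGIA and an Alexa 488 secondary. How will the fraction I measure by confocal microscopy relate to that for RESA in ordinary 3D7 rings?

I'll start with what each step does to the protein. WR99210 selects for the plasmid and shouldn't redirect RESA. Paraformaldehyde reacts mainly with lysines, which AGIA (EEAAGIARP) lacks, and untransfected controls will reveal background from the milk block and antibodies. Triton could extract some soluble protein from smears and so favour spectrin-bound RESA, but after fixation I'd expect that to shift the fraction without reversing the pattern.

The tag does more than label, though. RESA's plasmepsin V site is its relaxed PEXEL motif, RxLxxE. Cleavage after the leucine in the parasite's endoplasmic reticulum creates the new N-terminus used for export across the vacuolar membrane. Replacing nine residues centred there removes both the recognition residues and the start of the mature protein, and AGIA recreates neither. Even single substitutions at the key arginine or leucine can largely block PEXEL export, so I expect a nearly complete loss. The uncleaved protein should still stain well, but in the parasite's endoplasmic reticulum or the parasitophorous vacuole. Endogenous RESA will reach the membrane unseen by anti-AGIA.

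The promoter also matters. Native RESA is made mainly in late schizonts, stored in dense granules and released just after invasion. Constitutive expression could add an internal pool in rings even with an intact motif, although that is secondary to losing export.

I therefore expect your measured membrane fraction to be near background, far below that in ordinary 3D7 rings, where most RESA lies against the erythrocyte membrane skeleton. No correction factor would connect the two. I'd stain synchronized, untransfected rings with a validated anti-RESA antibody. If you need AGIA, I'd leave the motif and its neighbouring residues intact, put the tag well downstream, for example at the C-terminus of the endogenous gene, and check its distribution against anti-RESA staining of the parental line.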